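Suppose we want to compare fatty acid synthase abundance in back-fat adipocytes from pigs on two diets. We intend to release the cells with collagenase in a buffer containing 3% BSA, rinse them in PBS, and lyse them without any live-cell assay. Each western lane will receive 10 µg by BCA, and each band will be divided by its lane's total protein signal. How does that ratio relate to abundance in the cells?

The 3% BSA in the digest amounts to 30 µg of foreign protein per microliter, three times a whole lane's load. In collagenase-isolated human adipocytes, albumin can persist through three extra washes. For pig cells that is a risk to plan around, with the amount unknown.

Let C be the cellular protein in a lane and A the leftover albumin. BCA responds to both, so C + A = 10 µg. Writing the albumin fraction as f = A/(C + A) gives C = 10(1 − f) µg.

If t is the target's abundance per unit of cellular protein, its band is proportional to tC. The stain counts C + A. Assuming roughly equal staining per microgram:

Normalized signal ∝ tC/(C + A) = t(1 − f).

Thus, if f were one quarter, the result would be a quarter too low, even with the expected lane total. The ratio between diets is multiplied by (1 − f₁)/(1 − f₂), which cancels only if carryover is equal. Washing lowers f, whereas never adding BSA makes it zero. That gives the procedure:

1. Make Krebs-Ringer-phosphate buffer, pH 7.4, with 0.05% collagenase I, 5 mM glucose, 50 µg/mL gentamicin and no BSA.
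2. Digest for 45–60 minutes at 37°C and filter at 250 µm.
3. Wash three times in BSA-free DPBS with the same glucose and gentamicin.
4. Freeze the cells, then mix 2:1 with 1% SDS containing protease and phosphatase inhibitors.
5. Heat for 5 minutes at 95°C, rock for 15 minutes at room temperature, and spin for 10 minutes at 14,000 rcf.
6. Load 10 µg from the aqueous phase and normalize to stain-free total protein imaged directly after transfer.

Evidence that yield is preserved is thin. Check yield and integrity on the first pig preparation, and if the cells tolerate it, isolate both diet groups without BSA.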